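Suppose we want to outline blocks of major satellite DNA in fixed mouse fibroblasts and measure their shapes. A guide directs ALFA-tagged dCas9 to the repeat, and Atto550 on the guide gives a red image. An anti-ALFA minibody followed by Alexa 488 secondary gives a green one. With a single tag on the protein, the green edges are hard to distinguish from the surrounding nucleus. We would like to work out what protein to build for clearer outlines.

Green signal above background is proportional to the number of bound complexes, N, multiplied by the antibody fluorescence each recruits, A. Red signal depends on N alone. Therefore (green foci − green background) / (red foci − red background) tracks A, and a good design raises A while preserving N.

Three adjacent tags yield about as much as one, possibly because antibodies crowd each other. From three to twelve, A grows almost proportionally with copy number. Hence 6+6 relative to 3+3 gives roughly 12/6, or twice the signal, and keeping the arrays short forfeits half. Short linkers leave A measurably unchanged, so they cannot substitute for copies.

The proportionality fails at 12+12, where labelling weakens and background rises, perhaps because impaired dCas9 lowers N. We therefore build six tags on each terminus.

This scaling is known only from a plant centromere repeat, and totals between twelve and twenty-four are untested. To check it in mouse cells, match protein concentrations and calculate the ratio in 25 to 50 nuclei per construct, using intranuclear background. Because N cancels, inspect absolute brightness too.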